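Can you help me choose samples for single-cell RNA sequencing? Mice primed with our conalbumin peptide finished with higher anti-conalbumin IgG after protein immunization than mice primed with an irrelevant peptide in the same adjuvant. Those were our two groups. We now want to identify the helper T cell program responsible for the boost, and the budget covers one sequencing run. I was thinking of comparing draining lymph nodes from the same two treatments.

Hold the sequencing until you know that there is a boost. Irrelevant peptides can themselves lower subsequent titers by a factor of about three, even when they resemble nothing in the antigen and provoke nothing measurable after priming. If yours did, you would spend the budget attributing the control's effects to your conalbumin peptide. Little evidence exists on how common this is, so check directly.

First, repeat both treatments alongside mice primed with adjuvant only. Keep the protein regimen identical, and cryopreserve lymph node cells from every animal. Analyze log10 titers by ANOVA with Tukey intervals, and let that result choose your samples.

If the conalbumin peptide exceeds both groups, sequence it against adjuvant alone, including the irrelevant group if funds allow. If it tracks adjuvant alone and the irrelevant group drops, the effect needing explanation is suppression. In that case, start with endpoint antibodies to the irrelevant peptide and conalbumin-specific cytokines, using the adjuvant-only mice as the reference. If the intervals cannot distinguish these patterns, improve the precision before paying for sequencing.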